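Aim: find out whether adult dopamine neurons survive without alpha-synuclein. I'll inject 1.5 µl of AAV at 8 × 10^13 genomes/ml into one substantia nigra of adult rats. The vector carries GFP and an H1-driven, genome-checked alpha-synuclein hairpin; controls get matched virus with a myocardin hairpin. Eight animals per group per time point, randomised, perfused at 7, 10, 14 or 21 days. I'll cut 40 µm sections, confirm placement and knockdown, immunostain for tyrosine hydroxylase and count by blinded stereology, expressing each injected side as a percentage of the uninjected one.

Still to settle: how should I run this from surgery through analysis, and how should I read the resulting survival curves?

Your count responds to tyrosine hydroxylase (TH) staining, so a neuron disappears from it either by dying or by turning TH down. Stressed nigral neurons readily do the latter, which could account for much of an early decline. You need a Nissl or HuC/D count alongside TH.

Now imagine that alpha-synuclein is entirely dispensable. Could the curves still separate? You are delivering 1.2 × 10^11 genomes to one nigra, a very high dose. Sustained hairpin expression at that load can saturate microRNA processing and kill dopamine neurons within weeks. The myocardin vector matches capsid and GFP burden, but hairpins differ in processing, abundance and toxicity. Each also represses its own transcripts through short seed matches, which a genome check cannot exclude. Progressive loss with confirmed knockdown and a healthier control could therefore arise without alpha-synuclein playing any part. At this dose, that is a serious competing explanation.

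I would first pilot dilutions, roughly 10^12 to 10^13 genomes/ml, and choose the lowest giving good knockdown with no control loss at 21 days. Add a second, non-overlapping hairpin and a rescue group expressing hairpin-resistant rat alpha-synuclein near normal levels, since excess is itself toxic. Match total vector dose and inject slowly, around 0.2 µl/min, waiting five minutes before withdrawal. After perfusion, count TH-positive and total neurons by optical fractionator throughout the nigra. Verify knockdown at day 7, before loss selects for poorly transduced survivors, and analyse group by time, reporting absolute counts as well as percentages.

Read falling TH with preserved neuron numbers as loss of phenotype, falling numbers in both groups as vector or hairpin toxicity, and flat curves despite knockdown as survival for three weeks. As designed, a steeper alpha-synuclein curve shows only that this construct is more harmful. Conclude that the neurons need alpha-synuclein only if the second hairpin reproduces the loss and rescue prevents it.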